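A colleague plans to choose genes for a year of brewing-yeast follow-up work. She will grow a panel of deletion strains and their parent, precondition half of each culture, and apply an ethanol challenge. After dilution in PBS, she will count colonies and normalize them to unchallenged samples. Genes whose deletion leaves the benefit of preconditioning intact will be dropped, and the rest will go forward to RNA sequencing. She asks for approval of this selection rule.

**Review.** Dropping a gene amounts to declaring it unnecessary, so the shortlist is only as sound as the survival estimates. Each estimate is the true value multiplied by the ratio of dilution survival in challenged cells to that in unchallenged cells. If preconditioning changes this ratio, a mutant can appear protected when it is not, and consistent replicates will not reveal the error.

Death in PBS is established for one mutant, *Candida albicans* tps1Δ grown on lactate. It may or may not occur in this panel, and there is no general correction factor to borrow.

Before selecting, she should divide samples of each mutant and the parent between PBS and fresh medium, wait 20 minutes, and plate. This must cover preconditioned and challenged groups as well as controls. Because cells may multiply in medium, each mutant's deficit should be read against the parent's.

PBS is acceptable where counts remain near those in medium and the mutant does no worse than the parent under any treatment. Elsewhere, she should try 1 M sorbitol, verify recovery and repeat the assay. I approve dropping a gene only on results from a diluent that passes.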